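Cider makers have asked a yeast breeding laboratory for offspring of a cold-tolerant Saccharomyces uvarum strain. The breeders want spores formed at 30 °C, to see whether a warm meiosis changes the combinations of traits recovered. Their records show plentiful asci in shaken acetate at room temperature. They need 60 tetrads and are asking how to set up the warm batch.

Sporulate the warm batch on acetate agar. The reason follows from what an ascus count represents. The observed fraction is f = asci/(asci + unsporulated cells), and a cell stays unsporulated whether temperature alone stopped it or temperature combined with the culture procedure. A low f in liquid therefore cannot establish that meiosis is impossible. For S. uvarum, 30 °C is near the upper limit, where plates can raise f roughly tenfold. Going to 37 °C should be expected to fail regardless.

Grow three colonies separately overnight in 5 mL YPD at 25 °C. Pellet gently for two minutes, resuspend in 450 µL sterile water and spread 150 µL per plate (1% potassium acetate, 0.1% yeast extract, 0.05% glucose, 2% agar). Leave them ten days at 30 °C, with room-temperature controls also on agar.

Make two counts of at least 200 cells. If a share c of asci have four spores, finding 60 tetrads takes about 60/(f × c) cells, so the search shrinks as f rises. Evidence in this species is narrow, so confirm the tetrad yield against a parallel flask.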